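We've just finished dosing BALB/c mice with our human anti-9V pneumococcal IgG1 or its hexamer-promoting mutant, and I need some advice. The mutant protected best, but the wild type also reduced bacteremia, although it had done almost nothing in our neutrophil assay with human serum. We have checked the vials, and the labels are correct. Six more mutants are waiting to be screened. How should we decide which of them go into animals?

Your wild type may simply work better with mouse complement. Screening only in human serum would miss that and inflate every mutant's apparent benefit for this model.

Add 2.5% BALB/c serum to the main screen, keeping your human neutrophils, which respond well at that concentration. Use 2.5% human serum depleted of IgG and IgM for comparison. After checking equal binding, titrate the parent and all mutants in twofold steps from about 8 µg/mL. Include no antibody, irrelevant IgG1, and every candidate in each serum after 30 minutes at 56°C. If the parent gains activity in mouse serum and loses it on heating, that supports the explanation.

Rank the mutants by parent concentration divided by mutant concentration at matched raw fluorescence. Take forward those that do well in mouse serum, preferably with good human activity too.

This approach has been examined for very few antibodies and cannot set a protective dose. Keep the parent as an active comparator, at the mutant's dose and around threefold above, and compare bacteremia and survival within each sex.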